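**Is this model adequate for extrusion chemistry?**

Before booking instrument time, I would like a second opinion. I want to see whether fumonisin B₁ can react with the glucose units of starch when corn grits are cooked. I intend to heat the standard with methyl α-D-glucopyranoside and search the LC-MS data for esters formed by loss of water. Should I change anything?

Your plan is reasonable. This model misleads with citrinin, which it can consume without detectable conjugates; that toxin calls for real starch, amylase digestion and a search allowing for CO₂ loss. You are studying fumonisin B₁, however, whose side-chain acid groups do form esters with methyl glucoside. Proceed with toxin + glucoside − H₂O, which adds 176.068 to the protonated toxin. Heat each reactant separately as a control and confirm candidates by MS/MS. A match shows that the reaction is possible, though it does not measure binding in your grits.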